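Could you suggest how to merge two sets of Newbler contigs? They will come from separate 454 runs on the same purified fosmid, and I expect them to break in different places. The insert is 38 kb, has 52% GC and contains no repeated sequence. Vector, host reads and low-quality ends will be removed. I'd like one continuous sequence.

The standard choice is to require agreement right to the contig ends, so first ask whether any real overlap would fail that test. Fixed criteria lose cases that cannot meet them, as when demanding 50% inhibition scores an HIV antibody as inactive although it reliably plateaus at 35%.

With Newbler, the casualty is the collapsed repeat. Its tip can come from one locus and disagree with all the others, so true bridges get rejected. But that takes several copies of something, and your insert has none. Every contig end represents a single place.

Go ahead with high-identity, end-to-end overlaps, searching both strands and counting each shared stretch once.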